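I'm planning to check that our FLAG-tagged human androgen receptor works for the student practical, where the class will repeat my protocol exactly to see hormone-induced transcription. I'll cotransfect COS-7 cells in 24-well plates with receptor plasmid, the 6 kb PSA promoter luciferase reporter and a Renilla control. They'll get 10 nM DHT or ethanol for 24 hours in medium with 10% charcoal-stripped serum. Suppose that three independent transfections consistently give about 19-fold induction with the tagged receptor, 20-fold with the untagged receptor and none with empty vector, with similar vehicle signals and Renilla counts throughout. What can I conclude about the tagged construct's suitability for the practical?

The tagged receptor gives about 19-fold induction and the untagged receptor about 20-fold, consistently across three independent transfections. That small gap has no practical importance for a class whose aim is to see hormone-induced transcription.

I first consider whether something besides the introduced receptor could produce the response. The empty-vector cells receive the same reporter and hormone but show no induction, which argues against endogenous receptors or a direct effect of DHT on luciferase. The ethanol control accounts for the solvent, and both treatments use the same stripped serum. Any residual androgen evidently leaves plenty of room for induction.

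Similar ratios could conceal unequal performance if one construct had a much lower baseline, or if hormone changed the normalizing signal. Here the vehicle signals and Renilla counts are similar throughout, so the induced outputs are comparable too. There is no sign that unequal transfection or cell survival is creating the agreement.

The two plasmids might produce different amounts of protein, and 10 nM DHT with overexpressed receptor could mask a modest effect of the tag on hormone sensitivity. That would matter for a claim of equivalence at low doses or on other promoters. The students, however, will use this dose, reporter, cell line and incubation time, so the comparison already tests the conditions they need. Their experiment also does not depend on detecting the FLAG epitope.

What will change is who handles the cells and pipettes. I would expect more scatter from beginners, but a response of this size leaves a generous margin for it, and there is no reason for handling errors to affect the tagged construct particularly.

I would conclude that the tagged receptor is suitable and use it in the practical with the protocol unchanged. It supports strong DHT-dependent reporter activation comparable to the untagged receptor under these conditions. I am very confident in that conclusion, and no further validation is needed for this purpose.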